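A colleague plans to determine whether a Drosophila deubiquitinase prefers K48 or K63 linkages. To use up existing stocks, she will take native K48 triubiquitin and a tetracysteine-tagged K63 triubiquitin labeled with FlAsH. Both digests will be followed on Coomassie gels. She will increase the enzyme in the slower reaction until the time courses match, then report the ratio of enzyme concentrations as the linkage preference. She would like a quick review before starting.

The substrates differ in labeling as well as linkage, and the plan would attribute the entire difference to linkage. FlAsH labeling makes K63 triubiquitin less readily cleaved by the USP54 catalytic domain, an effect that goes beyond the tag. The fly enzyme may or may not behave that way. If it does, her titration would turn a labeling artifact into an apparent preference for K48, or hide a real preference for K63.

I recommend these changes.

1. Obtain native K63 trimer and some tagged trimer that has never been exposed to dye. These are the most valuable additions to the plan.

2. Before any titration, digest both alongside the FlAsH stock, keeping buffer, temperature and concentrations equal. The USP54 settings of 3 µM chain and 300 nM enzyme offer somewhere to begin.

3. Compare several time points by Coomassie staining. Agreement among all three clears the stock for this enzyme. If the labeled chain is slower, remove it from the experiment.

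4. If she then wants a fluorescent replacement, build the TAMRA chain that works with USP53 and USP54. The acceptor is ubiquitin cut back to residue 75, with cysteine and alanine appended. Combine it enzymatically, in tenfold excess, with 180 µM K63 diubiquitin and purify the resulting trimer.

5. React the proximal ubiquitin's one C-terminal cysteine with 1.1 equivalents of TAMRA–maleimide in PBS plus 1 mM TCEP. After an hour at room temperature, add DTT to 5 mM, then remove unreacted dye by dialysis and size exclusion.

6. Test this chain against its own unlabeled form and native trimer at the same enzyme concentration, to see whether the fly protein tolerates it.

Since her readout needs no fluorescence, she should base the reported preference on native K48 and native K63 chains at equal enzyme concentrations, and use up the FlAsH stock in later assays only if it passes step 3.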